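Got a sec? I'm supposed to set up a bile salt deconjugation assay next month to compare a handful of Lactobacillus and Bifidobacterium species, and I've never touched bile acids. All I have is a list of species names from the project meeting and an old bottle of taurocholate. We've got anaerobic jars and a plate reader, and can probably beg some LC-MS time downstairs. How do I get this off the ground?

I'd incubate each strain with conjugated bile salts and measure deconjugation by LC-MS, so book that time and source the strains now. Activity varies within species, so get actual strain numbers, including a known positive such as Lactobacillus acidophilus NCFM.

Buy fresh sodium taurocholate and glycocholate, since many strains prefer glycine conjugates and your old bottle may contain free cholate. You'll also need cholic acid for calibration and deuterated cholic acid as the internal standard.

Grow the strains anaerobically at 37 °C in MRS with 0.05% cysteine. Wash and resuspend to OD 1 in phosphate buffer at pH 6, add each substrate separately at 1 mM, and sample at 0, 1, 4 and 24 hours. Use three independent cultures, with cell-free and boiled-cell controls. Quench with three volumes of cold methanol containing internal standard before spinning, because cholate can stick to the pellet. Ask downstairs about dilution, then compare cholate formation at the early times.

If LC-MS falls through, measure released glycine or taurine with ninhydrin at 570 nm, using about 10 mM substrate and substrate-free blanks. For a simple screen, look for precipitation halos on MRS agar with 0.5% taurodeoxycholate, though it inhibits some strains. Whichever you choose, rehearse with the positive control first.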